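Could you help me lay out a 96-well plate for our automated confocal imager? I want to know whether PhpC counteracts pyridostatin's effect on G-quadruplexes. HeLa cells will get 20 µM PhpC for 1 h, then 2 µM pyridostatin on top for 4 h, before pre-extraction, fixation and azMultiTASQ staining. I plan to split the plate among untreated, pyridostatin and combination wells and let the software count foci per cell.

Give a quarter of the wells PhpC alone. In HeLa cells stained this way, PhpC itself raises cytoplasmic foci roughly four- to fivefold, so your layout would confuse that shift with a changed pyridostatin response.

Count nucleus and cytoplasm separately at fixed thresholds. Divide pyridostatin counts by untreated counts, and combination counts by PhpC-only counts. Because a higher baseline shrinks the second ratio automatically, also run a matching plate for γH2AX, whose baseline PhpC leaves unchanged. Use 10 µM pyridostatin on that plate, and compare its combination wells directly with its pyridostatin wells.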